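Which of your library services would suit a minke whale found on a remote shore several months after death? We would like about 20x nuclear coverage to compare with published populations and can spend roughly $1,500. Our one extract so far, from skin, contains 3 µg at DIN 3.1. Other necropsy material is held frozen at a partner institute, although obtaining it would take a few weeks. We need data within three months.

Your best fit is a short-read, double-stranded Illumina whole-genome library suited to degraded DNA. I can't confirm a particular provider's services or prices, but that is what to request. DIN 3.1 makes long reads a poor investment, while 3 µg is ample for short reads.

Check the fragment trace first, since DIN says little about usable length. If most DNA exceeds about 300 bp, use 200 to 500 ng, measured by Qubit, for a PCR-free or low-cycle library, shearing only if needed. If it is mostly below 100 bp, a single-stranded library is better.

The main risk is that much of the DNA is microbial. Sequence a few million read pairs and map them to the minke reference to estimate whale content, insert size and damage. For a roughly 2.5 Gb genome, 20x requires 50 Gb of usable sequence, or around 100 to 130 Gb raw at 60% whale DNA, allowing for duplicates and overlapping reads. That and the pilot should be feasible for $1,500 on a shared NovaSeq run, but get a quote. Below roughly 30% whale DNA, the budget becomes doubtful.

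Request the partner's material now so that it arrives while the pilot runs. Ask for dense ear bone, baleen or the best-preserved muscle. If the carcass had dried out, include deep muscle frozen without ethanol, enough for several extractions because yields are low. In mummified dolphins, this sheltered tissue can keep longer DNA than weathered skin. That varies and may not hold for a minke, so compare its fragment trace and whale content with your skin extract's.

Choose your extract by week five, leaving time for sequencing. If none is good enough, 5x to 10x analysed with genotype likelihoods will still support population comparisons. Reprocess the published reads through the same pipeline to limit batch effects.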